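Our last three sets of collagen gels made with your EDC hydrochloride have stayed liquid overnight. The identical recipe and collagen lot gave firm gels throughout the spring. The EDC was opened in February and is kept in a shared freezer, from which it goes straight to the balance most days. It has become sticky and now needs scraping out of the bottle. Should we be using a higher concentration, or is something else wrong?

Your EDC has almost certainly been degraded by moisture, so please replace it and keep your original concentration. It should be a free-flowing powder. Opening the bottle cold lets water condense inside, which gradually hydrolyzes EDC to an inactive urea. Adding more would give unpredictable gels because you can't know how much active material remains.

To confirm, cast two small gels side by side, one with the old EDC and one with a new or borrowed dry bottle. If only the fresh one sets, you have your answer. If both fail, check the pH of the mixture against your recipe (EDC works best around 4.5 to 6) and remake the buffer. Replace the NHS too if you use it, particularly if it has been handled the same way. Should that fail, try an unopened aliquot of collagen in case the working stock has been warmed.

When the new bottle arrives, let it reach room temperature before opening, which takes 30 to 60 minutes. Divide it into tightly capped, single-use portions and store them at −20 °C in a sealed container with desiccant. Warm each before opening and dissolve it immediately before use, as solutions don't keep. Writing the mass on each tube saves weighing on casting days.

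Gels made shortly before the failures may have been softer than intended, so check any results that depend on them.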